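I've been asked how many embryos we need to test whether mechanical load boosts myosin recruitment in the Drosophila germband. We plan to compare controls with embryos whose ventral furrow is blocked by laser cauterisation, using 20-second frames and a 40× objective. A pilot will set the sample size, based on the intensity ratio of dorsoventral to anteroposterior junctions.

Before calculating anything, I should ask what else moves that ratio, because the treatment changes the shape of the thing being scored. When a readout has a second input that differs between groups, replication only makes the wrong interpretation more convincing. I remember the gene-silencing hairpins that look mediocre when their targets sit far along a reporter, probably because of continued translation or RNA folding. Extra wells would never rescue them.

My second input is orientation. An intact furrow can draw bright junctions towards the dorsoventral axis, lifting the control ratio without recruiting anything. I might then size the experiment to detect rotation, and have too few embryos for a subtler change in recruitment. Other labs disagree about this, so the pilot must show whether it happens in ours.

I'll synchronise movies to extension onset and fit each cell's junction intensities to m + a·cos2θ + b·sin2θ, where θ is junction angle. I'll calculate √(a² + b²) cell by cell, then average, and plot alignment separately. The sample size will come from the between-embryo variance of that unprojected amplitude and its rate of change, together with the smallest difference we care about.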